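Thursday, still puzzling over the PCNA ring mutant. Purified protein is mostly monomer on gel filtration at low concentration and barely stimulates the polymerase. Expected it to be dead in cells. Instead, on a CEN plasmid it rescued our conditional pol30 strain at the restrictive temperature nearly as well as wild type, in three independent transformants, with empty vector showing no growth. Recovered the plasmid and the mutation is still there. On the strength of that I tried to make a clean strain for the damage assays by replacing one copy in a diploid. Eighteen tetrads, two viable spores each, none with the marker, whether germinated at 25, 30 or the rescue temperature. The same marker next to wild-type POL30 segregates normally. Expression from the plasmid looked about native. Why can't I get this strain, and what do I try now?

Most likely I can't get the strain because the mutant is lethal as the only PCNA. The conditional protein may persist in the rescue strain at the restrictive temperature, and the two could form mixed trimers that work even though neither does alone. That would fit both the biochemistry and the tetrads, but leftover subunits don't always help, so I need to test it. Recovering the plasmid only showed that the mutation was present, not that it was sufficient.

Two other explanations are worth testing:

- The plasmid may supply just enough extra protein. CEN copy number can rise under selection, and assembly of a weak ring would be steeply concentration dependent, so "about native" doesn't exclude this.
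- The integrated allele may carry a second mutation or be poorly expressed. I'll sequence the whole locus in the diploid and check an independent integrant.

The deciding experiment is a shuffle in a pol30 deletion covered by POL30 on a URA3 plasmid. I'll introduce the mutant on CEN and 2-micron vectors, with wild-type and empty controls, and spot on 5-FOA at all three temperatures. Alongside, I'll test the CEN mutant together with a plasmid carrying the conditional allele, and that allele alone.

- If the mutant supports growth only with the conditional allele, at a temperature where that allele fails alone, the two are complementing each other.
- If it works alone on 2-micron or CEN, dosage or the integrated construct is the problem. I'll resequence from the survivors to exclude a recovered wild-type copy.

Meanwhile, I'll look at the dead spores on the dissection plates. Microcolonies of large-budded cells would fit replication failure, whereas ungerminated spores would justify trying a vegetative shuffle before calling it lethal.

For the damage assays, I can use a shuffled strain if one lives, with a dosage-matched wild type. Otherwise I'll try a milder interface substitution, or deplete degron-tagged wild-type PCNA for short-term readouts, remembering that leftover subunits could still mix in.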